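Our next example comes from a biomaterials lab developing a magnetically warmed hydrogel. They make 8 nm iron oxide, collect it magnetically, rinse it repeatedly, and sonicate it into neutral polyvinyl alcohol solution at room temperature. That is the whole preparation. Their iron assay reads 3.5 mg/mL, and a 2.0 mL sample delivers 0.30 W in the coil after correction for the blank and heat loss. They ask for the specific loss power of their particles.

Your first instinct is probably to convert the iron to oxide and divide the power by that mass. Here, that instinct is right.

It assumes that essentially all the iron belongs to magnetic particles, so remember when that fails. Warm, concentrated citric acid eats into the cores and can leave about half the iron as complexes or minute fragments. Those appear in an assay while contributing almost no heat. For such a fluid, you would obtain the magnetic mass from its spontaneous magnetization and keep total iron as a cross-check.

Now look at this recipe. The particles were magnetically collected, rinsed, and put into a neutral polymer solution at room temperature. They never met citric acid, and we have no reason to apply a correction.

So let's calculate. Two millilitres contain 7.0 mg of iron. Dividing by 0.70, the approximate iron fraction of the oxide, gives 10 mg. Then 0.30 W over 0.010 g is 30 W per gram of oxide, or about 43 W per gram of total iron. State which basis you used, and give the field amplitude and frequency.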